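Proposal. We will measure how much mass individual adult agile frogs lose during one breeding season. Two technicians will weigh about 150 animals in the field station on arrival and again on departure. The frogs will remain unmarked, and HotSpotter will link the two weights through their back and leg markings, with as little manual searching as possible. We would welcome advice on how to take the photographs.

Review. Each data point requires recognising a body whose contours and posture may have changed. Contours produce shading that software mistakes for markings, while posture determines which real markings it sees.

If the technicians simply blot each frog and let it sit, shadows will obscure pigment and folded legs will hide more. Missed matches will cost you pairs of weights. I would also suspect greater losses among females that have slimmed most after spawning, which would understate the average change.

Please specify that frogs be photographed underwater in one pose, to suppress shadows and gloss and expose the legs consistently. After rinsing, one technician should briefly submerge the frog in a plain container of shallow, clean water, gently drawing its ankles backwards. The other should photograph the whole back and legs squarely through still water, shaded and without flash.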